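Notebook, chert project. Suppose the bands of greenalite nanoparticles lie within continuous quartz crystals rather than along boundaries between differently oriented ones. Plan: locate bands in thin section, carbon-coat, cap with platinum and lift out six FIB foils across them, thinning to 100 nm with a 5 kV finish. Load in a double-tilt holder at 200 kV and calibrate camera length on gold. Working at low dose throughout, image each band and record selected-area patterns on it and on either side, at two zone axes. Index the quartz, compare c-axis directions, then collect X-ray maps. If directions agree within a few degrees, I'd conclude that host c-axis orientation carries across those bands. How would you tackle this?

Quartz and greenalite both tolerate the beam poorly, so my first concern is losing crystallinity while tilting. Quartz amorphizes by radiolysis, and hydrous greenalite is also easily damaged. You are already working at low dose and leaving the X-ray maps until after diffraction, which is the right order. Lowering the voltage would not obviously help, since radiolysis generally worsens. The platinum cap and 5 kV finish should leave ample crystalline material in a 100 nm foil.

Next is whether similar patterns could conceal different orientations. A single pattern can leave an indexing ambiguity, but two zone axes with known holder tilts should fix the c-axis. Dauphiné and Brazil twins can escape routine spot indexing, yet both retain parallel c-axes, so neither threatens your conclusion. Slight foil bending and the persistence of spots just off a zone axis limit precision, although a tolerance of a few degrees reasonably allows for that.

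Patterns taken on a band will include greenalite reflections. Its roughly 7 Å basal spacing is distinctive, and scattered nanoparticles should not mimic a complete quartz lattice. The patterns on either side also give you cleaner references.

Finally, neighbouring chert grains might happen to align. Chance agreement across six foils is unlikely, though a strong growth fabric or low-angle boundaries could produce it. That would matter if you claimed a flawless single crystal or proof that greenalite predates the quartz. You claim only that c-axis orientation carries across the sampled bands, which is what you measure.

I would go ahead as planned, and I am fairly confident that agreement would support the conclusion as you have worded it.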